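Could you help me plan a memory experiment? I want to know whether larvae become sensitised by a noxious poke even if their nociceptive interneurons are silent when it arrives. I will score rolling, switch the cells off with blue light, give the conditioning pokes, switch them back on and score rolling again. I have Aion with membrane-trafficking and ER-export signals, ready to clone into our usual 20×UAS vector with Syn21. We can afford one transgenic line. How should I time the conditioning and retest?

Change the vector first: clone into 5×UAS pUAST-attB, omit Syn21 as a precaution, and integrate at attP2. Those signals get protein to the surface efficiently, so you need less of it. At 20×UAS, this opsin can impair nociception before illumination, and already impaired larvae could look as though silencing had prevented sensitisation.

Before conditioning anything, compare rolling in dark-reared, retinal-fed larvae with both parental lines and no-retinal siblings. If it is low, exclude light leaks and reduce expression. A further drop under blue light would not clear the line. Go stronger only if baseline rolling is normal and inhibition is inadequate. The evidence comes from one circuit, so this check matters.

For timing, give 460 nm at 0.08 mW/cm² for 30 seconds and condition promptly. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes. Reset with 595 nm at 7 mW/cm² before retesting. In separate, unconditioned larvae, confirm that rolling stays reduced throughout your conditioning window and recovers after a reset. Expect some rolling to persist during silencing.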